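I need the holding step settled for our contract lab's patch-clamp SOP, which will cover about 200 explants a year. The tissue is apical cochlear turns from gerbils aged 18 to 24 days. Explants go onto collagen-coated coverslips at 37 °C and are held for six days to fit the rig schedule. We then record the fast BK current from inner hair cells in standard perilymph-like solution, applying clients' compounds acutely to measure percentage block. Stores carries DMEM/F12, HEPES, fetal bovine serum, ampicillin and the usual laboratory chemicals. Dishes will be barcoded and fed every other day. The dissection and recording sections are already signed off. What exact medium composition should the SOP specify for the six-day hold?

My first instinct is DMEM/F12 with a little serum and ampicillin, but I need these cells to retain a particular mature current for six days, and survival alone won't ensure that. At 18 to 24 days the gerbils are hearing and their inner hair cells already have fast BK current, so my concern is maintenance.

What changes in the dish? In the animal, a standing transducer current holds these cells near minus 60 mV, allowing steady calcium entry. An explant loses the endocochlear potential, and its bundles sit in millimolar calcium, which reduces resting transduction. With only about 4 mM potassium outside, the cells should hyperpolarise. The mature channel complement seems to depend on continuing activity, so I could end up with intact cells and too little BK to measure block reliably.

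I have been treating millimolar calcium as a fixed feature of the medium. Does it have to be? If it is what closes the transducer channels, a chelator could bring it down to the tens of micromolar that bundles normally see in endolymph and let the cell's own resting current flow again. Raising potassium would also depolarise the cells, but would leave that calcium effect in place.

I cannot rank those options by argument, or be sure that the tissue tolerates days in low calcium. Those points have only been settled by trial, and on modest evidence. Gerbil inner hair cells do tolerate it, and tend to keep more BK current that way than in high potassium. With neither treatment, the current is usually gone in about five days.

I would specify DMEM/F12 with 10 mM HEPES, 2% fetal bovine serum, ampicillin and roughly 2.2 mM HEDTA, for about 40 µM free calcium. Check that free concentration in the finished medium. Since preservation may be incomplete, require a minimum pre-compound BK amplitude, set with reference to fresh cells, before accepting a recording.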